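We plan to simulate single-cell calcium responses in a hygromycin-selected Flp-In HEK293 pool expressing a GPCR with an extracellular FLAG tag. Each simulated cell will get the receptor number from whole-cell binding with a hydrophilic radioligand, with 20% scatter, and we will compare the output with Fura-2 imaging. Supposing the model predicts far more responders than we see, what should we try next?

Start with the place where a measurement of the whole population becomes a statement about each member. An average fixes the total but says nothing about how it is shared. If some members have none, spreading it evenly credits them with what belongs to the others.

Your binding assay supplies the average, while the 20% scatter is an assumption, since hygromycin asks only that a cell be resistant. If the pool includes negatives, the model will have too many responsive cells, each with too few receptors. You might then weaken its coupling to repair a fault that lies elsewhere.

Despite the shared integration site, a Flp-In pool can run from undetectable to very high expression. Some receptors do this and others don't, for unknown reasons, so measure yours before changing any rate constants.

Stain chilled live cells for FLAG, which matches the surface receptor your ligand reaches, and run flow cytometry with parental cells setting the threshold. Subtract background, scale the intensities to average your binding-derived mean, and draw simulated cells from them. While you wait, hold that mean fixed and compare the narrow model with mixtures containing a quarter or a half negatives. Then, if you can, co-stain receptor and a signalling readout within each well. If uneven expression explains the shortfall, the silent cells should be mainly the dim ones.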